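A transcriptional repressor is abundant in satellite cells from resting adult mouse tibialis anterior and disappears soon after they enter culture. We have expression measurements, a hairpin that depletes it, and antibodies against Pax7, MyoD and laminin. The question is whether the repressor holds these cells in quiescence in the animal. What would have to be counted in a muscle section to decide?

An activated cell could reflect either knockdown or damage. Attributing activation to knockdown therefore requires uninjured muscle.

That seems to exclude RCAS, which prefers dividing cells. However, the preference is not absolute, and scoring needs only a sample of the pool. Repeated systemic exposure can supply that sample.

Hence, induce the TVA receptor with tamoxifen in Pax7-CreERT2;Rosa26-LSL-tva mice. After three days, give concentrated RCASBP(A), encoding mCherry and targeting or scrambled shRNA, through the tail vein on three successive days. Fix muscle three weeks after dosing.

A transduced cell that rests retains Pax7, so labeled controls should be over 95% Pax7+ and under 5% MyoD+. One that activates gains MyoD, and one that fuses passes mCherry to a fiber. Both labeled populations scale with infection, so their ratio helps cancel uneven delivery:

Activation index = mCherry+ fibers ÷ mCherry+ single cells.

Count whole cross-sections for each mouse. Increases in this index and the MyoD+ fraction imply lost quiescence among labeled cells.

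The delivery premise has thin support, and labs disagree. Test it first by measuring the labeled share of Pax7+ cells.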